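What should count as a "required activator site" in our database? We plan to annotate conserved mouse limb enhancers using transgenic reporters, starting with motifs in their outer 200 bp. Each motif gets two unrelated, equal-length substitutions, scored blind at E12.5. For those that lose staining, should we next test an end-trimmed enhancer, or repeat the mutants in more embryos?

Best answer: People will warn about accidentally creating a repressor site, but two unrelated substitutions make that unlikely. What they have in common is that the broken component stays inside the machine, where it may jam parts that would run without it. Replication reproduces such a bias faithfully.

For you, the jam would be a locally disturbed protein complex. That explanation is only proposed, and its frequency is unknown, but the error would put too many "required" labels in your database.

I'd trim. An enhancer can fail with every substitution and yet function without the surrounding region. Use two endpoints beyond each motif, with a full-length control, and enter "activating input supported" when both approaches reduce expression.

When only substitutions do, reverse a 50–80-bp block containing the site, in mutant and unmutated forms. If both stain, annotate probable context-dependent disruption. Withhold "no activating input", especially where reversal fails, until you have mutated the neighbors alone and with the original change. A rise or recovery suggests that trimming removed an activator–repressor pair.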